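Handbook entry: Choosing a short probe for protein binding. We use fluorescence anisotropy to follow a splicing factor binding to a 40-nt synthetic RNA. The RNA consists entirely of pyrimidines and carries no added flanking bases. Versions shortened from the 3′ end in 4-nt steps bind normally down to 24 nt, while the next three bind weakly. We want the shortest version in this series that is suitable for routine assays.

A run of failed truncations is misleading when a remnant of a dispensable structure pairs with the binding site and hides it. In that case, one cuts past the whole structure to look for recovery. An RNA made only of pyrimidines has no Watson–Crick or wobble partners within itself, so these probes have no conventional stems to leave half removed. Read the series in the ordinary way.

1. Fit a dissociation constant for each probe under the same conditions. Raw anisotropy can change with probe length, so single readings are a poor comparison.

2. Select the 24-nt probe, since it is the shortest that matches the parent within replicate scatter.

3. Treat the weaker binding below that length as loss of contacts or of needed length. There is no hairpin to cut past, so a search for recovery is unnecessary.

4. Test endpoints between 20 and 24 only if finer resolution matters, because the transition lies in that interval.

5. Check that unlabeled parent RNA competes with the chosen probe, which supports binding at the same site.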